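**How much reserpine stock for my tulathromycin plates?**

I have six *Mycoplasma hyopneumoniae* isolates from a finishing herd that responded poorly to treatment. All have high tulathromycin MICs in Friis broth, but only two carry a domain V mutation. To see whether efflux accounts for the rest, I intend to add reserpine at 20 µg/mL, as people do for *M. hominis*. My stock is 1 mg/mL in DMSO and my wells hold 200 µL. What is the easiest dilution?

Make a 1:100 dilution in broth and let it supply 100 µL of each well. That gives 0.5% DMSO and **5 µg/mL reserpine**, which is where you should begin.

At 20 µg/mL, reserpine holds back *M. hyopneumoniae* without any antibiotic present. Wells stay red longer, and you could credit blocked pumps for what is really poor growth. Even 10 µg/mL cannot be assumed harmless. Five can leave growth intact while dropping some macrolide MICs a few hundredfold.

That advice rests on a few related laboratory strains, so test your herd isolates alongside the MIC run. Give about 10⁶ CFU/mL each of 0, 5, 10 and 20 µg/mL, with equal DMSO and no tulathromycin. Accept the highest level that yellows in step with the control, or try less if none does. Back this up with daily plate counts over four days.

Give every isolate reserpine-only and DMSO-only wells. If MIC without reserpine divided by MIC with it is repeatedly four or more, efflux is plausible. An unchanged MIC does not rule it out.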